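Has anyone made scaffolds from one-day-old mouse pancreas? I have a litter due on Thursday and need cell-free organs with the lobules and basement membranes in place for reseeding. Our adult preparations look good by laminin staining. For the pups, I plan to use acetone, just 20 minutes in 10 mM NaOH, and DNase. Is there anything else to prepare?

Crosslink each intact pancreas before it touches acetone. Agitate it for 5 minutes at room temperature in fresh 5 mM EDC hydrochloride (a carbodiimide) in 0.1 M MES, pH 4.7, rinse thoroughly with ultrapure water, and continue as planned.

Even your mild NaOH treatment can collapse newborn matrix, probably because it needs its cells for support. Brief crosslinking secures the lobules and basement membranes while still permitting cell removal and reseeding. The evidence is qualitative, so compare laminin outlines with native and uncrosslinked samples, and confirm that nuclei and E-cadherin disappear.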